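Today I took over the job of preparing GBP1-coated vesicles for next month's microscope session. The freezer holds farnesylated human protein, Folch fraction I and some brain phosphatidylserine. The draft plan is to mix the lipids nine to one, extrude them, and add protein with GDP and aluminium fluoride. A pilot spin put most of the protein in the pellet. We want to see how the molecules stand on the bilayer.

Switch to brain polar lipid extract before making any grids. With the drafted mixture, I should expect mostly naked vesicles among free GBP1 polymers, since neither phosphatidylserine nor PI(4,5)P2 rescues binding to Folch. The pilot spin is no reassurance, because polymers come down without lipid. My fallback is Folch plus 25% cholesterol.

I will combine 10 µM protein with 0.5 mg/ml of 100 nm liposomes in magnesium-containing buffer, add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and wait 10–15 minutes at room temperature.

The evidence for this lipid choice is thin and other groups' results vary, so I must verify our batch. With Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the membrane, I will excite at 495 nm, subtract directly excited rhodamine emission, and see whether I590/(I590 + I520) climbs after activation.

Then I will dilute tenfold and stain. I want a roughly 28 nm fringe hugging each vesicle. Discs about 59 nm wide and short striped tubes that also appear without liposomes will count as free polymers.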